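A Western blot for SUMO is meant to reveal whether a protein carries that small modifier. Some assemblies survive the detergent, however, and keep the modifier away from the antibody, presumably through leftover structure. The protein looks unmodified until long incubation in concentrated loading buffer separates its subunits.

Flow cytometry is meant to measure proteins on cells. Yet one antibody against the protease ADAM10 barely stains dying T cells, even while the enzyme's activity rises. A lipid exposed during cell death probably draws the recognised region against the membrane.

Both methods count reachable sites, so something concealed can be reported as missing.

**Exercise**

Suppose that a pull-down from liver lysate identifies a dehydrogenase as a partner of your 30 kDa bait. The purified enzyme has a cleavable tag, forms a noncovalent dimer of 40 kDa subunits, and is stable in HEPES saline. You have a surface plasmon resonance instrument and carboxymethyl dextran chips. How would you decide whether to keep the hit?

**Solution**

An assembled target has surfaces that no probe can reach. Here the bait corresponds to the antibodies, and the second subunit to whatever obstructs them. Lysate may contain free subunits, but purified enzyme is mostly paired. Such a hit can be negative in both orientations because the bait binds only the monomer, apparently at the dimer interface. How often this happens is unknown, but it would cost you a real partner.

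You cannot change probes, as a cytometrist could, since the bait is the subject of the test. Nor can you simply boil the enzyme in detergent, since binding may need its fold.

Instead, amine-couple it lightly and at low density, note the response, and inject 0.05–25 µM bait without acidic regeneration. Run the reverse orientation too. If both fail, try 10 mM glycine on the enzyme surface for 30–60 seconds, stepping from pH 3 toward pH 2. Singly tethered dimers lose one subunit, so 600 response units should become about 300. Repeat the bait series, checking that unrelated analytes don't bind and that bait ignores an unrelated acid-treated protein. Keep the hit if either form binds specifically and with concentration dependence, and drop it only if the verified monomer also fails.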